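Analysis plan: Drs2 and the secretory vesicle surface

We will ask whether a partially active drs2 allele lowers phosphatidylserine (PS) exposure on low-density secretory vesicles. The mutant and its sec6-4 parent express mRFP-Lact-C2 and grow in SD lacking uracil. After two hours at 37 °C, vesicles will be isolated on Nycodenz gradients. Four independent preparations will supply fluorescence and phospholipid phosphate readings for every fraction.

Subtract the signal of PS-free vesicles before comparing the strains. To obtain it, every preparation will include sec6-4 cho1Δ cells carrying the same probe in the same SD, with 1 mM ethanolamine added to all cultures. These cells make no PS, yet in synthetic medium their vesicles may give around two-thirds of the parental signal. A simple ratio would then understate the loss threefold. That size is provisional, so only our own measured background will be used.

We will locate the shift-dependent phospholipid peak containing Pma1 and calculate fluorescence per phospholipid there and in adjacent fractions. The primary outcome will be:

Relative exposed PS = (drs2 − cho1Δ) / (parent − cho1Δ).

We will compute this per preparation, report its confidence interval, and test the mutant against both controls. A mutant matching cho1Δ will be reported as having no detectable exposed PS. Overlapping controls will make the assay uninformative.

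The calculation assumes equal background across strains and a linear response, both unproven. Attributing any loss to flipping will also require measuring total vesicle PS.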